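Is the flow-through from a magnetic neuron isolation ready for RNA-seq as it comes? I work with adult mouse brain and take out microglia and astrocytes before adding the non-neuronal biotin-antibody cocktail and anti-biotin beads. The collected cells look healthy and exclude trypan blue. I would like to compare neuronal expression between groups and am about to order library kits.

Hold the order until you know what the cells are and how many you have. Trypan blue says nothing about identity. Although the cocktail can produce a fraction that is at least 90% neurons, endothelial cells and oligodendrocytes sometimes escape labeling, and uneven carryover then mimics differential expression.

Test a pilot by RT-qPCR, setting Cldn5, Pecam1 and Olig2 against Map2 and Tubb3. Include Aif1, Gfap, Kcnj8 and Rgs5 to catch other glia and pericytes.

Strong Cldn5 and Pecam1 signals call for about 10 µL of CD31 MicroBeads per brain, added alongside the anti-biotin beads for the same column pass. Strong Olig2 is a reason to try anti-O4 beads before the cocktail. These fixes may not work everywhere, as results vary by laboratory. Compare treated and untreated halves of one suspension, looking for a rise in the contaminant's Ct relative to Map2.

Then choose your kit. Recovery runs from around 24,000 cells to 450,000 or beyond, so quantify the RNA. If it is short of about 100 ng, prepare every sample with the same low-input kit.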